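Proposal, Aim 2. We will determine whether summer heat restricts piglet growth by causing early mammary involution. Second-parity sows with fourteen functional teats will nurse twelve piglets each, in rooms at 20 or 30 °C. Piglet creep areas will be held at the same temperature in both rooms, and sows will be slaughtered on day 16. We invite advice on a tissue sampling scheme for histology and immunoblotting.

Review. Many readers will wonder about the piglets' own thermal environment, which the matched creep areas go some way to equalising.

The sampling scheme matters more, because the thing to be judged is a row of separate units with a shared job. Such units need not decline together, and a convenient one may remain sound while its neighbours account for the deficit.

Litter gain here reflects about a dozen working glands. A block from one standard site could be normal, leading the applicants to reject their hypothesis when it was right for another part of the udder.

There is a precedent in mice, where thoracic #3 glands can involute prematurely despite normal markers in the same dam's inguinal #4. It is confined to one mutant line and remains unexplained. It cannot tell us whether heated sows show regional regression, or at which end, so both ends should be primary samples.

I recommend photographing the whole udder and collecting a suckled thoracic and a suckled inguinal gland from every sow, at fixed positions where possible, along with any abnormal gland and its control counterpart. Record teat use and piglet deaths throughout, since spare or abandoned glands regress anyway. Fix part of each gland and freeze part, without pooling. Measure alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3 in each, and compare temperatures position by position, with the sow as the replicate. Any negative finding should name the glands it covers.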